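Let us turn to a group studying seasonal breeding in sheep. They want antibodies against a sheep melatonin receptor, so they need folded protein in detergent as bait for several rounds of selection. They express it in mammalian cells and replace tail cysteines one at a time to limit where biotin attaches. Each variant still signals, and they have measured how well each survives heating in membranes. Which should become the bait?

The customary answer is the membrane winner, but the bait must survive without a membrane. A variant missing its palmitate can seem healthy until you purify it, while a membrane loser can emerge nearly as sturdy as wild type. We don't know how common that is.

So purify every variant and wild type into the selection detergent, with matched additives. Warm them, and rank by the share of initial activity remaining. Find the palmitate directly, using tandem mass spectrometry without reducing or alkylating, and choose a durable variant that keeps it.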